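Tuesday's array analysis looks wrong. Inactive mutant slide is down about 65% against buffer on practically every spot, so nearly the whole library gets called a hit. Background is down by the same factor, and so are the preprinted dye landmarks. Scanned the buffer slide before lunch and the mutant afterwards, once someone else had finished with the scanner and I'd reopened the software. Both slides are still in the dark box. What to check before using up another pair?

Check the scanner settings first. The preprinted landmarks don't depend on your protein, so their falling by the same factor as the spots and background points to the scan. Most likely the PMT gain or laser power reset when you reopened the software, or carried over from the other user.

Compare gain, laser power, filter, resolution and focus in the original image headers or scan logs. Then rescan both slides back to back with identical settings, after the recommended warm-up, typically about 15 minutes. Use the buffer slide's original settings, provided they leave the brightest spots unsaturated. Dry slides kept in the dark should still be readable, and if the landmarks now agree, simply analyze the new images.

If the mutant slide is still dim, check that it is seated properly, facing the right way and in focus. After that, suspect fading while it waited, particularly with Cy5, which ozone attacks even in the dark. Also confirm that both images were quantified from the raw files with the same analysis settings.

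If rescanning doesn't resolve it, you can probably still rescue Tuesday's data. Subtract local background and divide each spot by its slide's median unsaturated landmark signal, which should scale the mutant values up about 2.9-fold. Exclude spots near the noise and call hits again. Most ratios should sit near one. Any spots that remain clearly lower deserve a follow-up, because an inactive mutant can bind phosphopeptides and shield them from the detection antibody.

I'd only use another pair if the signal is too weak to quantify or you have hits to confirm. For that run, save a named scan profile, scan both slides in one sitting, and compare landmarks before calling hits.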